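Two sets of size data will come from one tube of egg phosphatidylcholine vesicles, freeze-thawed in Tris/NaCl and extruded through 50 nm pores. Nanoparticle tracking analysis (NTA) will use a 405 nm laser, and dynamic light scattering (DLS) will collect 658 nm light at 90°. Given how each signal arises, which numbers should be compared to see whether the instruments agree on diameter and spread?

NTA follows individual vesicles, so it yields counts. Finite tracks give noisy sizes, so estimate the distribution by iterative maximum likelihood. DLS weights vesicles by brightness, which suggests multiplying those counts by thin-shell scattering intensities. For these vesicles, however, that step barely reconciles the means and leaves the relative variance typically about 40% below the DLS polydispersity index (PDI), exaggerating uniformity. Empirically, the counts agree better. Therefore keep the number fractions pᵢ at diameters dᵢ. Compare the mean, m = Σpᵢdᵢ, with the DLS diameter, and the relative variance, Σpᵢ(dᵢ − m)²/m², with PDI.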